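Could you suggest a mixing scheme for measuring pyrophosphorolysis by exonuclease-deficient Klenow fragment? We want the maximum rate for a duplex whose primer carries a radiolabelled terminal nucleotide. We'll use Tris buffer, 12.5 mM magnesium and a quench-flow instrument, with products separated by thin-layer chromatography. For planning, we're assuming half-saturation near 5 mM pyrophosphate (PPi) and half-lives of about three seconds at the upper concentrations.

Proofreading would be the usual worry when following loss of a terminal label, but your exonuclease-deficient enzyme takes care of that.

I'd concentrate on your need for more substrate than will stay dissolved. A solubility limit describes where a mixture ends up, and a solid takes time to form. A quick measurement can sometimes be finished in the interval.

You need about 10 mM PPi, whereas roughly 5 mM stays dissolved with magnesium. Stopping there would leave you extrapolating from half-saturation. Making up a stronger mixture in advance would lose substrate and could flatten the curve prematurely.

Have the two meet only in the mixer. Load enzyme, DNA and PPi on one side, after confirming that PPi doesn't bind without metal. Load Mg²⁺ on the other, with about 20 µM of the terminal dNTP, unlabelled. Under conditions used for T7 DNA polymerase, precipitation takes about 30 seconds, but time the turbidity in your own buffer. You need about 12 clear seconds for four half-lives.

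Don't automatically scale the rates by calculated metal occupancy. T7 rates remain hyperbolic with PPi nearly equal to total Mg²⁺, probably because slow nucleotide release hides moderate slowing of chemistry. Klenow may differ, so look for single exponentials and one hyperbola in the unscaled data. If late points stall, suspect precipitation. If early rates drop at high PPi, repeat with more Mg²⁺.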